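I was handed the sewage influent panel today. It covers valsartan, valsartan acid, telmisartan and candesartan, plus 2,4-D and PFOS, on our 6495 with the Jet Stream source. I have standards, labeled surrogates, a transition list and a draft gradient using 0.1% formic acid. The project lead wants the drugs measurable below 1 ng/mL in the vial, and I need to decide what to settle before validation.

The additive comes first. My instinct is to keep formic acid because sartans respond best as [M+H]+, but that could forfeit about 90% of their signal. With this source, 1 mM ammonium fluoride can lift most of them roughly tenfold. If I budgeted for a mere doubling, I might wrongly skip the change. I expect 2,4-D and PFOS, as [M−H]−, to shift by only 20–40%.

First, I will prepare fluoride at 37 mg/L, keep it apart from acids, and check both polarities for every analyte.

Second, I will make a 5 ng/mL mixture for 2 µL injections. It must remain linear with ten times the signal or more, or saturation will conceal the benefit.

Third, I will run replicates with each additive and flush thoroughly at the changeover. My acquisition windows need to be wide because the pH change will move peaks.

Fourth, I will divide each compound's mean fluoride area by its mean formic acid area. Support for the tenfold figure is limited to one source design, and some sartans may fall short, so I need my own ratios.

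Fifth, I will let the large gains choose the additive. That probably means one fluoride run, with positive mode for sartans and negative mode for the other acids.

Sixth, I will find where each weaker transition reaches a signal-to-noise ratio of 10. A few tenths of a ng/mL is a sensible goal.

Then I will check real extracts, calculating 100 × (spiked extract area − unspiked extract area) / solvent standard area and aiming for 80–120%. For cleanup, I can load at neutral pH onto a mixed-mode weak anion exchanger, wash away neutrals and bases with methanol, and elute with ammoniated methanol. The labeled surrogates stay, since valsartan acid can still lose about a third of its response in raw sewage.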